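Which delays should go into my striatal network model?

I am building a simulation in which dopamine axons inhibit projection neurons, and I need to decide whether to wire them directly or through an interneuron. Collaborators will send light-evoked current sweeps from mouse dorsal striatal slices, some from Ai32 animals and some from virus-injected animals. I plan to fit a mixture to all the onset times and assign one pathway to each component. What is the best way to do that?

These currents start later with Ai32 than with viral channelrhodopsin, while jitter stays low in both. Your mixture could therefore turn two expression routes into two pathways, adding an interneuron that isn't there.

Separate the files by route before fitting. Calculate each cell's mean flash-to-current latency and, separately, its standard deviation across sweeps. Ask for a known monosynaptic reference for each route, recorded under matching conditions. Agreement in latency with low jitter supports direct wiring without proving it. Where you find that agreement, use a direct connection as your working model.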